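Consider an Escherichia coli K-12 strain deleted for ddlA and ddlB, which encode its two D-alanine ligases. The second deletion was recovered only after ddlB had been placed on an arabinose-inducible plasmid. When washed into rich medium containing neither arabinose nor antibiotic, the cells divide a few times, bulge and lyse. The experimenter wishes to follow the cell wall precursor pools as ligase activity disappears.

When the only sign of lethality is that a deletion required a complementing plasmid, one should first try to remove that plasmid, because construction can fail even for a viable mutant. Here, however, the finished strain dies when expression stops, as expected of cells unable to build peptidoglycan. Ordinary depletion is therefore appropriate. Grow the culture with arabinose, wash it, and divide it between media with and without inducer. Sample precursors at intervals before lysis begins, measure the remaining DdlB in each sample, and describe the cells as depleted.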